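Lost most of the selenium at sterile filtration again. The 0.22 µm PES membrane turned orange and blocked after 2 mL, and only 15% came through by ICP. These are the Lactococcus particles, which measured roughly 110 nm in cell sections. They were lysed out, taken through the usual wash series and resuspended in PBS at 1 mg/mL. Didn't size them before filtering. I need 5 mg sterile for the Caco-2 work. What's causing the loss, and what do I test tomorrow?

Most likely the particles aggregated during washing or in PBS, although leftover cell debris could also block the filter. Tomorrow, use small aliquots:

- Compare the PBS stock by DLS with particles washed into water and sonicated cold for five minutes. A drop in size confirms aggregation.
- If they stay large, sonicate with 0.1% BSA, then spin at 1,000 × g for three minutes. A pale pellet suggests debris, while red suggests clumps or unlysed cells.
- Dilute the best sample to 0.1 mg/mL, filter through prewetted 0.45 then 0.22 µm PES, and check recovery by ICP before scaling up.

Even mild Triton X-100 can clump these particles. Effects vary between preps, so if your washes include detergent, size fresh particles washed with and without it.

Store in water and add medium just before dosing. If recovery stays poor, try 70% ethanol for 30 minutes, wash aseptically, and recheck size and sterility. Avoid autoclaving, which can crystallise selenium.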